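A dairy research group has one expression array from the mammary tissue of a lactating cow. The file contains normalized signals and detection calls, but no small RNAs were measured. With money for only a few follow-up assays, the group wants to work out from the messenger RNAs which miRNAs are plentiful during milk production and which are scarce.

Nominate miRNAs whose targets are lowered, and put all others in one class, "no detected repression."

To see why, write a gene's log expression as its own baseline minus miRNA repression. An abundant miRNA can make the second term large across many targets. As abundance falls, that term approaches zero and stops there. Many families with unshifted targets are plausibly at this floor already, so further scarcity adds little. Raised targets may instead reflect different baselines: such sets tend to have long, GC-poor 3′UTRs, although causation is unproven. Their miRNAs are not detectably scarcer than those with unshifted targets.

The test should therefore be one-sided. Take present genes and conserved seed predictions, keeping families with over 50 expressed targets. Test for lower log expression against all expressed predicted targets, using Wilcoxon rank sum and Welch tests. Also divide each family's target count below the background median by its count above. Require two of three supports: Wilcoxon p < 0.1, Welch p < 0.1, or a place among a similar number of top ratios. This guidance rests on mouse and human tissues, so confirm bovine candidates by RT-PCR.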